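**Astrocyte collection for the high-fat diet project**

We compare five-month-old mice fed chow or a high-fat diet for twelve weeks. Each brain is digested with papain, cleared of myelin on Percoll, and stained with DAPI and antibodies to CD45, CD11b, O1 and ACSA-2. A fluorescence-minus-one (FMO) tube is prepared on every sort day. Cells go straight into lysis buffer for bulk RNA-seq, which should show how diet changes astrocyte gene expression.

1. Select DAPI-negative singlets lacking CD45, CD11b and O1. This removes immune cells and oligodendrocytes, which can pick up stain.
2. Divide events above the FMO into ACSA-2-high and ACSA-2-intermediate. The intermediate events carry neuronal and endothelial RNA despite step 1. Few adult neurons survive digestion, but fragments without nuclei can pass as live singlets.
3. View both populations on forward versus side scatter, because their different profiles help locate the boundary.
4. Pilot high-only, high-plus-intermediate and unsorted samples by qPCR for Aldh1l1, Snap25, Syt1, Pecam1 and Tie1. The supporting evidence covers few markers, so measure the contamination locally. Tighten the gate if neuronal or endothelial markers are poorly depleted.
5. **Collect only ACSA-2-high cells.** This choice matters most and should leave both unwanted signals very low. Use identical criteria for both diets, checking that diet does not shift staining, since dim astrocytes may be lost.
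6. Recheck the markers in log2 transcripts per million after sequencing, so that carryover is not reported as a diet effect.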